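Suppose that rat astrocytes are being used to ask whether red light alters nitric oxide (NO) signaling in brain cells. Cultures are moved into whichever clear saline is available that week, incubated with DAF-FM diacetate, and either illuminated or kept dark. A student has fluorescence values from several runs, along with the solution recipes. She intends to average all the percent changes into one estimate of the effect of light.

A pooled average could suggest that light does nothing when opposite responses have canceled.

The dye accumulates product, so dark fluorescence in buffer b is approximately S = k × r(b) × t, where k reflects dye loading and detection, r is the mean NO production rate, and t is time. Illumination gives E = k × [r(b) + Δ(b)] × t. Hence 100 × (E − S)/S = 100 × Δ(b)/r(b).

Normalizing cancels k, but both remaining terms can depend on the buffer's fuel. Plausible values are about +15% with pyruvate, zero without substrate and −20% with succinate, which average to almost nothing.

She must therefore calculate the ratio separately for each buffer and time, and show raw fluorescence because small baselines magnify it. New exposures should default to Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C.

Those values derive from a single retinal line, wavelength and probe. To check astrocytes, she should compare pyruvate, no substrate and her other fuels on one plate, with matched dark wells, an NO scavenger and illuminated cell-free dye.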